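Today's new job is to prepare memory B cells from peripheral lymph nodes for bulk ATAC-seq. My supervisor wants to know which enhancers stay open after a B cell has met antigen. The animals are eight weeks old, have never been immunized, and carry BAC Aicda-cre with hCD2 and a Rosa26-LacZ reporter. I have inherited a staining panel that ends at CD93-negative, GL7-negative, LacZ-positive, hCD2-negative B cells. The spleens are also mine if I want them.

I do want those spleens, because their T2 cells will show how much label arrives before maturity. A little Aicda expression during development can turn LacZ on for life. Those cells later reach the nodes as CD93⁻ naive cells and pass every gate I inherited, so I could end up mapping mostly naive chromatin. Not every lab finds this, which is why I need our own numbers.

In each animal I'll divide the labeled fraction of splenic T2 cells by that of mature non-germinal-center node B cells. This roughly gives the developmental share, provided labeling is steady and survival is equal. A value approaching one means LacZ hardly enriches for memory.

The old endpoint becomes my starting gate, with CD3⁺ cells dumped. Within it I'll take only IgM⁻IgD⁻ cells that stain for IgG or IgA. That sacrifices unswitched memory, and I'll say so. Nodes will yield very few cells, so I'll combine animals. Before making libraries, I'll confirm enrichment from the proportion of mutated JH4 introns, with unlabeled naive and germinal center cells as references.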